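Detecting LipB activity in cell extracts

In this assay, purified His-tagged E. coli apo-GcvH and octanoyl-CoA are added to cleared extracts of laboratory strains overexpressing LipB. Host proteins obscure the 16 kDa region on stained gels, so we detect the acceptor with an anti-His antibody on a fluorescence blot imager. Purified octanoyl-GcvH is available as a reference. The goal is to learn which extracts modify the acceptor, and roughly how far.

1. Transfer timed aliquots directly into SDS loading buffer, to 1× final, and keep them at −20 °C. This ends the reaction at a known time.
2. Separate them on a standard 12% SDS gel before blotting. Do not switch to native PAGE merely because the modification adds under 1% to the mass. GcvH is small and acidic, its migration follows mass poorly, and octanoylation makes it run noticeably faster.
3. Load apo protein, the octanoylated reference and a mixture of both. Adjust loading and run length until the mixture gives a clean doublet, because heavy bands merge.
4. Assign the lower band to product when it aligns with the reference. Searching above apo, or dismissing the lower band as degradation, would make an active extract look inactive. Since extracts can contain proteases, confirm one repurified sample by intact mass.
5. Estimate conversion as the lower signal divided by the sum of both signals. Blot known mixtures alongside, because the shift is established as a qualitative readout and the two forms may transfer unequally.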